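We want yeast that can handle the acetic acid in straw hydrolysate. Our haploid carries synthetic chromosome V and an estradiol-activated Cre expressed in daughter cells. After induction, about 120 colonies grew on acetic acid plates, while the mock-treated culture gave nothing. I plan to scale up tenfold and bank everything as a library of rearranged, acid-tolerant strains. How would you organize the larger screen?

Change the selection before scaling, or much of your library may be unrearranged. The mock plate establishes that colonies needed the treatment, without revealing what happened to their chromosomes. Recombination harms many cells, which favors escapers such as Cre mutants and, with your construct, mother cells. Why these can tolerate stress only after induction is unknown. Plan on fewer than half of the pilot colonies being rearranged, although support for that figure is narrow.

1. Add a heritable record of Cre activity. Downstream of one promoter and start codon, place URA3 and LEU2 convergently, without their own start codons, between oppositely oriented wild-type loxP sites. Inversion converts Ura+ to Leu+. These sites do not recombine with loxPsym.

2. Follow switching and viability over time, and choose an induction that balances them. As loose guides from nonsynthetic yeast, expect around 1% switching uninduced, 15% at four hours and 30% at a day.

3. Plate without leucine, at an acetic acid level that just blocks parental colonies. This combined selection makes the biggest difference, because it removes cells in which Cre never acted. Survivors will be few.

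4. Genotype random isolates, since a flipped reporter does not guarantee a changed chromosome. Use primers flanking loxPsym sites to catch inversions, then sequence some PCR negatives and examine split reads and coverage. Calculate p + (1 − p)q, with p the PCR-positive fraction and q the rearranged fraction of sequenced negatives. State counts and uncertainty. Do this separately for your pilot colonies, which needs no reporter.

5. Establish cause before crediting any rearrangement. Backcross to wild type and use PCR tags to find synthetic regions that segregate with tolerance. Look for junctions recurring in independent isolates, measure expression beside them, and rebuild the change in the parent.

Label anything banked without genotyping as a candidate.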